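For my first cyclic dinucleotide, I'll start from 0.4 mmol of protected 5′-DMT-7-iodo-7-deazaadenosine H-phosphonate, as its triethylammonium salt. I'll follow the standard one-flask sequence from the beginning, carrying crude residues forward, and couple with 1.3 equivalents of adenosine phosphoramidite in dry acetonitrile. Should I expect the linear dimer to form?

With any isolated salt, ask whether it will reach the reaction in a form that dissolves. Trouble can arise when an apparently redundant step is dropped and its incidental help with solubility goes too.

That happens with the already detritylated version of your compound. People skip dichloroacetic acid and pyridine, the salt barely dissolves, and neither extra pyridinium trifluoroacetate nor ethylthiotetrazole rescues the coupling. But it requires the step to be skipped. Yours still bears DMT, so your sequence includes that treatment, and you carry its residue straight on.

Yes, expect the dimer, and proceed as written. Your ordinary 10-minute detritylation, two pyridines per acid and three acetonitrile co-evaporations give the more soluble material, probably with pyridinium dichloroacetate serving as activator. Add the amidite, stir for 10 minutes at about 0.1 M, and oxidize as usual.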